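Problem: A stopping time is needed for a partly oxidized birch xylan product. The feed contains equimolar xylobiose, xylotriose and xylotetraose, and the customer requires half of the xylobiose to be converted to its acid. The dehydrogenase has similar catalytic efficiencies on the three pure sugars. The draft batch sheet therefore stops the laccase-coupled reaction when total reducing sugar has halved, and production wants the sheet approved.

Base the stopping time on xylobiose measured in the reacting feed. The draft assumes that all three sugars fall together, which similar individual efficiencies cannot guarantee. If longer chains go first, they account for most of the early loss of reducing sugar, and the batch stops short of specification.

Run the feed at small scale in triplicate, using production enzyme doses, acceptor and aeration. Withdraw samples throughout partial conversion, and measure each sugar and acid by hydrophilic interaction chromatography against its own standard curve. Confirm that each sugar and its acid keep a constant sum, since a contaminating xylanase could generate fresh xylobiose.

Read off the time at which xylobiose is half converted. To anticipate the rest of the composition, calculate S = ln(1 − fL)/ln(1 − f2) from the converted fractions of a longer sugar and xylobiose. If S is steady, that longer sugar's conversion at harvest is 1 − 0.5^S. An S of three would mean nearly 90 percent.

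Such preferences are sparsely documented, so use your own values, and verify the first full batch chromatographically.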